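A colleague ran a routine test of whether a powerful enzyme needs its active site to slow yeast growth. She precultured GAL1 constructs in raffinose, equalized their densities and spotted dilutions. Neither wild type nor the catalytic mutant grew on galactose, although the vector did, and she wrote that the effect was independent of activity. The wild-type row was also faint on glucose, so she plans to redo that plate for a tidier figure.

That faint row may be her real result. Glucose represses GAL1 incompletely, so a powerful enzyme can still inhibit there. Galactose may amplify a mutant's slight activity until it also blocks growth, which leaves her conclusion unsupported.

She should respot fresh, independent transformants on both sugars after preculture in glucose, since raffinose can select suppressors. If only wild type again struggles on glucose, and the mutant protein is demonstrably made, catalysis is implicated. Why the induced mutant inhibits remains uncertain, and measuring its activity in vitro would help.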